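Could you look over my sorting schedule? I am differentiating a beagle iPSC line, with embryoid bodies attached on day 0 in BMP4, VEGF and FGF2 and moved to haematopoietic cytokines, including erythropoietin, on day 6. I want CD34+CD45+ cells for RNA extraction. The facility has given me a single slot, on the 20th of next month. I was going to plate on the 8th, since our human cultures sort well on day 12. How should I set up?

Plate on the 12th, 13th and 14th, so that your slot catches days 8, 7 and 6, and give the day 7 batch the most wells. Aggregate each batch the day before plating.

In these dog cultures, double positives appear around the cytokine change, alongside the first round cells, and can disappear by day 9. Your day 12 wells would look richer but would probably supply largely erythroid cells. If you need more RNA, add wells.

That window comes from one protocol and apparently one line, so try staining your beagle cultures daily on days 5–9 first. Test floating and attached cells separately, and compare viable cells per well multiplied by the double-positive fraction.

As precautions, keep the floating cells at the day 6 feed and pool them with the gently dissociated layer at harvest, unless the pilot favours one fraction. Sort live singlets positive for both markers. Reserve some for a 14-day methylcellulose assay, expecting mainly small erythroid colonies, and describe the population as primitive-like.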